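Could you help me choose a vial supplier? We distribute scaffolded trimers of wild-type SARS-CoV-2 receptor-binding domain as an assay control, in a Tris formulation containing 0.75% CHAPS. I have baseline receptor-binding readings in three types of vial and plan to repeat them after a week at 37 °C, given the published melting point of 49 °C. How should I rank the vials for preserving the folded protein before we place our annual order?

Change the temperature first, or you will rank vials using half-unfolded protein. Your construct melts near 37 °C in 0.75% CHAPS; 49 °C applies without detergent. CHAPS probably explains the gap, but detergents stabilise some proteins and destabilise others, so verify it with tryptophan fluorescence melts of your formulation with and without CHAPS. Hold all vials 10–12 °C below the formulation's midpoint and beneath the onset of unfolding, probably near 25 °C. Then rank them by binding retained against a −70 °C reference on days 0, 1, 3 and 7.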